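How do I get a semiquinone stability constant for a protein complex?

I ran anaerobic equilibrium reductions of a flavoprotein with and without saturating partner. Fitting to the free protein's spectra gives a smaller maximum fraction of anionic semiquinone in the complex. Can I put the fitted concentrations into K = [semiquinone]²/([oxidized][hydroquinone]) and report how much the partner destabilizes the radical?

Verify the radical concentration before squaring it. Binding can dim a semiquinone even while increasing its amount, so your apparent destabilization could be stabilization. Evidence for this is limited, so test your pair. Mix preformed semiquinone with partner anaerobically, without extra reductant, and compare against the dilution-corrected sum of their spectra. Use electron paramagnetic resonance (EPR) to distinguish dimming from radical loss. Then quantify matched samples with and without partner by nonsaturating EPR, calibrating double integrals against spin standards. Calculate K from those counts, checking the other two states' bound spectra too.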